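# Check storage endosomes before attributing a Sec22b knockdown phenotype to ER delivery

A knockdown aimed at one trafficking route can disturb a second while control stains look normal. In mouse bone marrow-derived dendritic cells grown with GM-CSF, the lentiviral Sec22b hairpin TRCN0000115089 almost abolishes peripheral staining for insulin-regulated aminopeptidase (IRAP) and syntaxin 6, two markers of storage endosomes. The less Sec22b a cell retains, the weaker both markers are. Golgi staining also changes, but TAP in the endoplasmic reticulum (ER) and LAMP in lysosomes stay normal, so those two controls miss the loss.

This matters because Sec22b is knocked down to test whether delivery of ER components to phagosomes supports cross-presentation, the display of ingested antigen on MHC class I. Yet losing IRAP alone impairs cross-presentation. In IRAP-knockout dendritic cells, phagosomes also mature sooner and degrade antigen faster, even though the ER proteins calnexin and TAP reach them normally. Such defects after Sec22b knockdown therefore cannot, by themselves, be assigned to failed ER delivery. How much IRAP loss contributes in knockdown cells, if at all, isn't established.

One possible reason for the lost staining is that, without Sec22b, IRAP is misrouted at the ER-Golgi intermediate compartment and degraded. An off-target effect of the hairpin is also possible, since that too could track Sec22b from cell to cell. The phenotype is ambiguous in both cases.

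A workable check is to co-stain Sec22b with IRAP and with syntaxin 6 in knockdown and non-targeting cells, using identical, unsaturated confocal settings. Plot each marker against residual Sec22b in each cell. Marked loss in depleted cells flags the confound, while unchanged signal makes it unlikely.

Rescue with shRNA-resistant Sec22b is a sensible further control for specificity, but it would not show which route causes a defect.

Whether the loss occurs with other hairpins, Sec22b knockout, other dendritic cell types, human cells or living animals isn't established, so do not assume that they are spared. Where both markers are preserved in well-depleted cells, the usual interpretation is reasonable on this count.

By default, expect this hairpin to deplete storage endosome markers in these mouse cells. Report a cross-presentation defect as an effect of the knockdown, and attribute it to ER delivery only with separate evidence.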